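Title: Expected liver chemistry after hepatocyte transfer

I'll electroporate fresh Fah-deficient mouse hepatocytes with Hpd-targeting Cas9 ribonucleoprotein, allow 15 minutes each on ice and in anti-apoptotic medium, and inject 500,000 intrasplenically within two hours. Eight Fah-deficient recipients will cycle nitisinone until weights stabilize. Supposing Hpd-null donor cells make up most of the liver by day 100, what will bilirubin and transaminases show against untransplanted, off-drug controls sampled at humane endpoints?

Let's draw the pathway first. Hpd lies upstream of Fah and is the enzyme nitisinone inhibits. An Hpd-null hepatocyte therefore makes almost no toxic fumarylacetoacetate from its own tyrosine, and stays protected off the drug.

Could the preparation leave those cells permanently feeble? Electroporation opens membranes and kills some cells, while ice slows resealing. But the cold spell is brief, the anti-apoptotic treatment wears off, and Cas9 is degraded within days. These steps mainly affect how many cells engraft. To spoil day-100 chemistry, damage would have to persist through many divisions, and cells that have rebuilt most of a liver are unlikely to be so impaired. Injury from cells lodging in portal branches after splenic injection should also have long resolved.

We should also consider nitisinone cycling. Each withdrawal injures the remaining host hepatocytes, which can still leak transaminases, whereas recent dosing could flatter the result. With most of the liver protected, residual injury should be modest, and sampling after a few weeks of stable weight off the drug removes the carryover concern.

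We expect recipients to have much lower bilirubin, ALT and AST than the off-drug controls, which will be in liver failure. Bilirubin should be near normal, with transaminases normal or mildly raised. The different sampling times affect the exact size of that gap, but should not change its direction. Blood tyrosine will remain high, as expected from the Hpd block.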